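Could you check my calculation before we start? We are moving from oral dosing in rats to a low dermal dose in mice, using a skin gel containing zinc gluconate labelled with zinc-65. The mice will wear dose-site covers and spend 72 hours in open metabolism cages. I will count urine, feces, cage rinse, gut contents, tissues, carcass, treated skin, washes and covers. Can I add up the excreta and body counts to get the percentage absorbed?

Yes, go ahead. That sum can fall short with carbon-14, because mice may exhale absorbed label as CO₂ even when orally dosed rats barely do. A new species or route then calls for expired-air traps. Your label is zinc-65, which cannot leave as a gas whatever happens to the gluconate, so open cages are fine.

Add urine, cage rinse, feces, gut contents, tissues and remaining carcass, correct for decay, and divide by the applied activity. Report washed dose-site skin separately as potentially absorbable, and check that total recovery is 90–110%.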